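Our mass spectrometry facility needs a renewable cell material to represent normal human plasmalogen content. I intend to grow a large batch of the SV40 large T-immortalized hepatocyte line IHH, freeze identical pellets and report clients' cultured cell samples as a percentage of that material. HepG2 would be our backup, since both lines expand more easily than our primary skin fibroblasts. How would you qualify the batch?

Make control primary skin fibroblasts your normal reference, and measure both liver lines against them before banking anything. IHH cells can be markedly deficient in plasmalogens, and HepG2 cells can be nearly devoid of them. With either as the denominator, a deficient client sample could look normal.

1. Grow control fibroblasts and small cultures of your own IHH and HepG2 stocks, recording the medium and passage.

2. Extract them together with the same internal standards, and quantify plasmalogens relative to protein or total phospholipid. Bear in mind that fibroblasts are not liver cells, and name the reference cell type on your reports.

3. Stain IHH and HepG2 for peroxisomal thiolase and catalase. HepG2 imports thiolase and serves as the positive staining control. Diffuse thiolase with punctate catalase marks an IHH stock with a selective import defect. If both are punctate, it probably lacks that defect.

4. Judge each line by its measured plasmalogens, however good the images look. Punctate thiolase in HepG2 does not guarantee normal ether lipids, and neither punctate catalase nor normal β-oxidation clears IHH.

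Why would IHH cells with visible peroxisomes run short of plasmalogens? Affected cells have lost PEX7, the receptor for proteins bearing peroxisomal targeting signal 2. Those include thiolase and alkyl-DHAP synthase, which is needed to make ether lipids. Catalase enters by the separate signal 1 route and is unaffected. This loss is known in one stock of IHH-A5, and its presence in other clones or early passages remains an open question. It should not be taken as the explanation for low plasmalogens in HepG2.

Bank the fibroblasts as your normal material, and do not label pellets of either liver line as normal without a direct measurement that supports it.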